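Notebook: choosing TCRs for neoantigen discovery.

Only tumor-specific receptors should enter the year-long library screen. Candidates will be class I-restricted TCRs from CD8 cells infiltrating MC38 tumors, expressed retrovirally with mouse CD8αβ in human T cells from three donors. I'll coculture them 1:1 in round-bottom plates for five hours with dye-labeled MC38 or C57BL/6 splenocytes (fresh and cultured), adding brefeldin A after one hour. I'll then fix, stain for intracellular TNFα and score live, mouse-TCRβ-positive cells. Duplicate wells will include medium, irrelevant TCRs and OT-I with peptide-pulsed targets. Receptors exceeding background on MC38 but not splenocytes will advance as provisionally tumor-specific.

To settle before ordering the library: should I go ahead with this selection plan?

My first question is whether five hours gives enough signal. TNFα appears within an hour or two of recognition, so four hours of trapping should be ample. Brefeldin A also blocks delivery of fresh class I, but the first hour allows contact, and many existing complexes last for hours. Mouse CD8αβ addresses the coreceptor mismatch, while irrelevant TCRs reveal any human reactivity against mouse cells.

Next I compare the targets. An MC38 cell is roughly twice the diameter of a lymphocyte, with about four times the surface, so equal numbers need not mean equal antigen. A self-peptide could also be much scarcer on resting spleen cells than on a growing tumor. Would my readout still detect that weaker recognition? CD8 effector functions have different thresholds, and cytokine production generally needs more stimulation than degranulation. A self-reactive receptor could therefore make TNFα against MC38, stay near background against splenocytes, and be cleared for a year of wasted screening. OT-I with heavily pulsed targets would not expose this, because it tests only a strong stimulus.

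I would add CD107a as the primary counterscreen readout before ordering. Include the antibody from the start of coculture, add monensin with brefeldin A at one hour, and stain TNFα alongside it at five hours. Advance only MC38-reactive receptors that stay at background by both markers on fresh and cultured splenocytes.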